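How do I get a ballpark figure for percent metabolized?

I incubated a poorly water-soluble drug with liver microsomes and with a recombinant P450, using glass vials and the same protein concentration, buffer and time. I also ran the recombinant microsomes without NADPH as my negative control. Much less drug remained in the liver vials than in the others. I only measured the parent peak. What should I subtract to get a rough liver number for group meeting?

Your negative control contains different microsomes from your liver vials, which rules out even a ballpark figure. Non-metabolic loss can vary between preparations by tens of percentage points under conditions as well matched as yours. That could be your whole effect. How often this happens is poorly documented, so test your own drug.

For the meeting, show percent parent recovered and say that the fraction metabolized by liver is undetermined.

Then repeat each preparation with and without NADPH, adding a microsome-free blank and non-expressing host microsomes with NADPH. Avoid plastic, extract uniformly, and track parent from time zero against what you added. Within each preparation, percent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. A difference inside replicate scatter is unresolved.

If background or noise rivals depletion, quantify metabolites with authentic standards, correcting for background and stock impurities. Their summed moles divided by starting moles of parent give a minimum fraction converted. Compare rates only while product rises linearly, and flag any large loss that products cannot explain.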